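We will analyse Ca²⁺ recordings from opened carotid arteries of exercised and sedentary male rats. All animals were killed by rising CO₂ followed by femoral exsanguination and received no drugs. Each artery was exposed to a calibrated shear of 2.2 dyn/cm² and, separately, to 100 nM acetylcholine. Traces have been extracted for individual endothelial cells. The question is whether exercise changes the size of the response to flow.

Flow responses can be lost when rats are killed with certain pentobarbital formulations, even though acetylcholine still works. These animals received only CO₂, so that concern does not apply and the standard analysis will proceed.

With group labels masked, we will exclude preparations that fail both stimuli as probably damaged or poorly loaded. We will report the percentage of cells responding to each stimulus and average the baseline-normalised peak flow response within each rat. Groups will be compared using Welch's t-test, with rats as replicates, and the difference reported with its 95% confidence interval.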